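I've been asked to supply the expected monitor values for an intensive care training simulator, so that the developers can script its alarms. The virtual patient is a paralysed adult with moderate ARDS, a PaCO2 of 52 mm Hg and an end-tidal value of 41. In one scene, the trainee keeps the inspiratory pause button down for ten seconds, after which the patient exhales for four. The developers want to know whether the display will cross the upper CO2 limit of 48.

A quick answer would keep the dilution factor at 41/52, predict a reading in the low 40s and wrongly leave the limit uncrossed. I can't treat that gap as fixed. A 10-second hold plus a 4-second expiration erases it on average, probably because gas approaches venous PCO2, collapsed units reopen and slow units empty. I'll model the first exhalation as PaCO2 plus 1.5 mm Hg, with an SD near 3. That centres on 53.5, so it usually crosses 48. The supporting evidence is limited, so I'll request paired bedside readings as a check.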